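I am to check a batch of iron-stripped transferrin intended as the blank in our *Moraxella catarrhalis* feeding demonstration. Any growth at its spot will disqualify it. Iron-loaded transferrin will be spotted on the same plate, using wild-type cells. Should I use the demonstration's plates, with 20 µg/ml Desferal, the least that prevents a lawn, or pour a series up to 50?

A dead inoculum could fake a good blank, but the iron-loaded spot covers that.

I will see growth without seeing its route, which can mislead when one mechanism substitutes for another. Lightly opened, non-replicating HIV particles make DNA without their usual stabiliser, possibly supported by leftover membrane. Similarly, at 20 µg/ml these bacteria grow on transferrin without its receptor, probably using released iron.

That may happen on my plates, but it only causes an error if I credit growth to the receptor. I am asking whether the blank feeds cells at all, and either route earns the same rejection.

I will use the demonstration's plates, spread 100 µl of log-phase culture at OD600 0.05, and spot 5 µl of each protein. If the loaded spot grows and the stripped spot stays bare, the batch passes.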